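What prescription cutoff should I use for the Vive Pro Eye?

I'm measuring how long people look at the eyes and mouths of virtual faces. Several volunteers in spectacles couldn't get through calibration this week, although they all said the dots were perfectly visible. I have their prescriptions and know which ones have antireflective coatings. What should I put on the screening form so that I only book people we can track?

**Best answer:** Invite them back before screening anyone out. Frames can shove the headset's rubber light-blocking flaps against its lenses, hiding the infrared illuminators without hiding the dots. Hold those flaps down as you ease the headset over the spectacles, confirm they stayed there, and recalibrate. Have the unit warmed up too, so nothing mists over.

Most wearers should then calibrate, though nobody can promise what share, so log your retries. Expect their gaze to remain noisier and further off target, and include them when piloting your eye and mouth regions.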